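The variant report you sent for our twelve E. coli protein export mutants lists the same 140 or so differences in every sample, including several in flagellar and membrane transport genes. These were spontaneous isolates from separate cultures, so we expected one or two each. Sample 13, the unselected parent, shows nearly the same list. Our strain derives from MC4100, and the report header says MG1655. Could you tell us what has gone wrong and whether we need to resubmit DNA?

The report compares your strains with MG1655, so the shared list almost certainly reflects your MC4100 background. We should have filtered it against your parent, and I'm sorry for the confusion. Nothing here suggests a problem with the DNA, and you don't need to resubmit.

We'll remap the existing reads to MC4100, use sample 13 to account for your stock's own changes, and send you the differences specific to each mutant. We'll check each candidate against the parent's reads, since borderline coverage probably explains why the lists aren't quite identical. We'll also look for IS insertions, deletions and amplifications, which are common in spontaneous mutants and easily missed by small-variant calling. Please send the sequences of any fusions or plasmids so we can include them, and confirm that sample 13 is the immediate parent.

Meanwhile, you can get a provisional list by removing everything found in sample 13 or in nearly all the mutants. Genes hit independently in several isolates are your best candidates, and are worth confirming by Sanger sequencing.

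Standard MC4100 carries a frameshift in flhD and doesn't express its flagellar genes, so bear that in mind when interpreting flagellar hits, unless your derivative has been repaired.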